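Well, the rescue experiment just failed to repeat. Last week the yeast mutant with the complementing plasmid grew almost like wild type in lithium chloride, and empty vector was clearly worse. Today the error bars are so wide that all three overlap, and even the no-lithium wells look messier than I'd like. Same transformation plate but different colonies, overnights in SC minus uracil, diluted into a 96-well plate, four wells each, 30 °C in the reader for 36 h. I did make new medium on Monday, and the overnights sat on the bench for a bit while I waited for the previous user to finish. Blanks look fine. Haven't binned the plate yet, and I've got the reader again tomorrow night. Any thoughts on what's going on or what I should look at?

Messy no-lithium wells suggest an assay problem, so don't write off the rescue. My first suspect is the overnights settling while you waited, giving thin, uneven or clumpy inocula.

Look under the plate for patchy growth, since sparse cells in unshaken wells form separate microcolonies that read erratically. Then resuspend and reread. If replicates tighten, it was cell distribution. If not, check the raw curves: scattered starting ODs or parallel, shifted curves suggest unequal inocula, while low volumes in outer wells mean evaporation. New medium or different colonies should shift replicates together, unless each well was a separate colony.

Tomorrow, use three colonies per construct, vortex just before diluting and dispensing, and start at OD 0.1 (ample for an even lawn) in 200 µL of SC minus uracil, with water in the outer wells. If replicates agree but rescue is absent, try half, normal and 1.5 times the lithium.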